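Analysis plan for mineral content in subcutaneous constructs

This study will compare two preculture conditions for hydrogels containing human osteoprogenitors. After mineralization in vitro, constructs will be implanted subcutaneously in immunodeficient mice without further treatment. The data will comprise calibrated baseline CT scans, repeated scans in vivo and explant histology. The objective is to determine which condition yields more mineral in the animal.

The primary comparison will be made at week 3, following scans at weeks 1 and 2. Because no osteoinductive factor is supplied, mineral may resorb after about week 5, and a later comparison could find both groups empty.

Mineral content will equal mineralized volume times mean mineral density at a fixed threshold. As this timing is poorly established, a pilot will track content relative to baseline weekly through week 5. The endpoint will move earlier if retention drops substantially by week 3. Any extension requiring lasting mineral will use BMP-2 at implantation.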